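Someone screening protein interactions by luminescence would naturally assume that dividing by the proteins' control signals cancels differences in abundance. But background can grow more slowly than that divisor, so abundant true partners get buried and scarce non-partners promoted.

In MRI estimates of liver iron, dividing liver signal by muscle signal seems equally harmless. On a stable scanner it can worsen precision, possibly by importing fluctuations from weak muscle signal. Both corrections trust a reference to behave in a way that it may not.

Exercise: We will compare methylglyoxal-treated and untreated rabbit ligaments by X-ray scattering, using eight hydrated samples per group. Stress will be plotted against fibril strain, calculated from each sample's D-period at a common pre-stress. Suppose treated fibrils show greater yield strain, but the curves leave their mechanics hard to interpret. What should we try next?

Solution: Undo the normalisation. Like the control signals and the muscle, the starting period, D₀, may be contributing a pattern of its own. In rat-tail tendon, methylglyoxal can shorten it by 1–2 nm, rivalling the native 2.4 nm extension to yield. Ligament may do likewise, in which case a shorter start would pass for a longer reach.

Unlike the screen, this needs no fitted correction, since D already has physical units. Test the suspicion by comparing D₀ between groups. If it differs appreciably, replot fibril stress against absolute D, then compare D at yield and maximum slope in MPa/nm. Keep percentage strain as supporting information.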